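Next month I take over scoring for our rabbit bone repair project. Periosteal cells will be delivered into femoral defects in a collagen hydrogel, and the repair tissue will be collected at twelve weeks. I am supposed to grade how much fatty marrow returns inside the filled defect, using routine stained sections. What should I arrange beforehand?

I should save fixed, solvent-free tissue for frozen sections and run perilipin and Oil Red O beside identically handled fatty marrow. Rat periosteal organoids in Matrigel, under nude mouse skin, yield spaces that look fatty but are negative with both stains. Those may well be gel remnants, although missed lipid is still possible. I cannot assume the same happens in rabbit defects with collagen, but it is reason to check before paraffin processing strips the lipid. With a working control, I will grade as fat only the spaces showing both a perilipin rim and lipid.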